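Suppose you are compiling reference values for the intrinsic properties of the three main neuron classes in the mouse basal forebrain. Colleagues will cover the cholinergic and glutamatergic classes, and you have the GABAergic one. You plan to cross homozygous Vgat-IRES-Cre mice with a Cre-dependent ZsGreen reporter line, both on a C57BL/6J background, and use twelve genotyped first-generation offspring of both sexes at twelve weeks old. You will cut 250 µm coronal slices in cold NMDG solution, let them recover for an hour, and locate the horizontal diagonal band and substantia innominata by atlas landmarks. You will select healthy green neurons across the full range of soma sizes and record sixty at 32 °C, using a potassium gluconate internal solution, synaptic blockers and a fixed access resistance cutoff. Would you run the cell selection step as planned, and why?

A green cell in this cross is one that expressed Cre from the Vgat locus at some point in its history. How closely does that match the class I am supposed to describe? Every offspring carries one Cre allele and one reporter allele, so dosage is uniform. The two alleles first meet in these animals, which makes recombination in a parent's germline a small concern. Choosing healthy cells could favor robust types, but NMDG cutting helps preserve adult neurons, and damaged cells would give useless reference values anyway.

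The boundary with my colleagues' classes is harder. Many basal forebrain cholinergic neurons also express the vesicular GABA transporter and can release GABA alongside acetylcholine. Even weak or transient Cre expression can switch the reporter on permanently, after which brightness no longer reflects Vgat expression. I should therefore expect some cholinergic neurons to be convincingly green, though findings on the extent of this labeling differ between labs. Atlas landmarks cannot exclude them, because the classes intermingle in both regions.

Would a minority matter? Cholinergic neurons tend to be large, so deliberately covering the full size range could recruit them beyond their share of the population. They generally fire more slowly, with broader spikes and longer afterhyperpolarizations, than the fast-firing GABAergic cells nearby. Including them would shift my means, widen my ranges and put the same cell type in two columns of our table. Recording sixty cells under uniform conditions would do nothing to remove that bias.

I cannot simply avoid large somata, since that would discard large noncholinergic GABAergic neurons too. Nor can I reject cells by firing pattern, because I would be selecting on the properties I intend to measure. I need an independent marker.

I am confident that cholinergic cells will be labeled, though unsure how many I would patch, so I would change this step. I will still sample green neurons of all sizes, but fill each with biocytin and stain afterward for choline acetyltransferase. Only recovered cells that are negative, with stained neighbors at the same depth, will count toward my sixty.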